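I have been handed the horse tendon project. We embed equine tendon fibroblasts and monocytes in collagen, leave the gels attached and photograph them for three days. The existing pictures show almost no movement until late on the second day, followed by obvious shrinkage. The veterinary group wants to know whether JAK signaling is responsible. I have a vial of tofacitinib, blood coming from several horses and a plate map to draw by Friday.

I should build the main comparison around gels that stay drug-free for a day and only then receive tofacitinib. Dosing at casting would be easier, but in fibroblast–monocyte gels it can miss a nearly complete block. The reason is unsettled, and early exposure itself might matter, so daily top-ups are no safe substitute.

Each horse therefore needs triplicates for vehicle, 1 µM at 0 h and 1 µM at 24 h, plus both doses if cells allow. I will count the gel in the volume, match vehicle at both times and keep the old medium with its secreted factors. Vehicle gels must still be uncontracted at the later addition. Fibroblasts alone and co-cultures given 5 µM SB-505124 at 0 h will be my controls.

At 72 h I will compute 100 × (uncontracted area − final area) / uncontracted area and compare means paired by horse.

Support for this timing is slim and may not carry over to horses. Before reporting no effect, I will verify phospho-STAT3 suppression in spare gels and try other additions within the lag.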